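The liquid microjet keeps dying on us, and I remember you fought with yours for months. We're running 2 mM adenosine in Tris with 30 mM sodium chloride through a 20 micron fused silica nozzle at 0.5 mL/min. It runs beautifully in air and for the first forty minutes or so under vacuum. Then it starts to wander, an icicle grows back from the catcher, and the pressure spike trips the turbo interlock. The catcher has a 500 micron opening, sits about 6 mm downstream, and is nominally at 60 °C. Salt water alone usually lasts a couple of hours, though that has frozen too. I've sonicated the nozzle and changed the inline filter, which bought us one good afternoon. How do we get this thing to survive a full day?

My best bet is that the catcher tip is much colder than its sensor says. Evaporating spray cools the rim until a grazing jet freezes. Since salt water also fails, I'd fix the catcher first, though adenosine and Tris deposits probably hasten things.

These are the causes I'd check, in order:

- The tip is cold or too easy to miss. Put a thermocouple near the opening with the jet running under vacuum, and get the tip itself to 60 to 80 °C, ideally using copper alloy with the heater close by. Shorten the gap to 2 or 3 mm if your beams allow, and recenter after pumping down and warming up.
- Crust on the nozzle is steering the jet, which would fit your good afternoon after cleaning. Start and stop on pure water, switching to sample through a valve without interrupting flow. Inspect the tip and replace it if chipped.
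- The drain is backing up. Forty minutes is 20 mL, so see whether anything fills at that volume. Keep the line short, warm and downhill into a bottle in ice water, pumped to roughly 10 mbar, with its inlet above the liquid.
- Bubbles or particles are kicking the jet. Degas, filter at 0.2 microns, and watch for pump pressure dips or a steady climb, respectively.

To separate these, film one run with both nozzle and catcher in view while logging tip temperature and pump pressure. Ice on the rim before the jet moves implicates the catcher, a jet that tilts first implicates the nozzle or feed, and liquid welling up means the drain.

If it still freezes, try an 800 micron to 1 mm opening if your pumps can cope, or replace the catcher with a liquid nitrogen trap well downstream, ideally with an ice breaker. Get salt water running for half a day before returning to adenosine, and flush with water for fifteen minutes at every shutdown.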